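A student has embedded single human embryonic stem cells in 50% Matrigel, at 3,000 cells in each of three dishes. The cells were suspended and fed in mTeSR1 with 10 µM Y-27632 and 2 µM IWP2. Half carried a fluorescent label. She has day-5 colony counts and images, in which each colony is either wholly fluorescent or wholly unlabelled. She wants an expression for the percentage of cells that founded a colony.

Begin with what must happen for a colony to be counted.

1. Let N cells enter the gel. Each survives isolation with probability s, and each survivor grows into a visible colony with probability g.

2. If the cells found colonies separately, the expected count is C = N × s × g. Aggregation would break this relation, but it would also produce mosaic colonies, and she sees none.

3. Dividing by N gives C / N = s × g. The count therefore reflects the seeding conditions as well as the line's capacity to grow.

4. Ask whether s has been needlessly lowered. That happens when sparse single cells are embedded in albumin-free Essential 8, where Y-27632 alone leaves many to die. The remedy there is to seed with 1% serum albumin alongside the inhibitor. Her medium is mTeSR1, which already contains albumin, so her cells had both from the start. She has no reason on this account to reseed with more, and the usual calculation applies.

5. For each dish, the percentage cloning efficiency is E = 100 × C / N. With N = 3,000, this becomes E = C / 30.

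6. The dishes received equal numbers of cells, so the overall estimate is their mean, (E₁ + E₂ + E₃) / 3, which equals the total colony count divided by 90.

7. Describe the spread by summing the squared deviations from that mean, dividing by two and taking the square root. This is the standard deviation between dishes.

She should report the mean and spread together with the medium used. Evidence on albumin supplementation is mixed across laboratories, so if she later moves to Essential 8, she should compare dishes with and without it. Her present counts can be used as they stand.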